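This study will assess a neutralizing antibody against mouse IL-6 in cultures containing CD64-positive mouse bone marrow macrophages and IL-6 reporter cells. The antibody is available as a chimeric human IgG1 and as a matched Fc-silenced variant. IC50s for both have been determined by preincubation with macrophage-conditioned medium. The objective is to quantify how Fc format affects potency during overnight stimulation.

The primary endpoint will be log(co-culture IC50/preincubation IC50), averaged across experiments for each antibody. Planning assumes no shift for wild type and a roughly tenfold increase for the silenced variant. The latter cannot serve as an unchanged reference, because ongoing secretion near reporters probably hinders neutralization, with CD64 capture merely restoring baseline potency. Titrations will begin at 2,000 times baseline, and four-parameter fits must show both plateaus. These assumptions are extrapolated from sparse human-cell evidence, so a CD64-blocked arm will test whether the wild-type IC50 approaches the silenced value.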